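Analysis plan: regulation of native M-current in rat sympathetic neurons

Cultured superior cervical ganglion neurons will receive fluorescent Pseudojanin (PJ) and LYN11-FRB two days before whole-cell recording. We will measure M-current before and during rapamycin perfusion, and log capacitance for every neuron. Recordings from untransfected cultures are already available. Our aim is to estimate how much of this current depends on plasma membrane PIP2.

**Rationale.** Our first outcome will be current density before rapamycin. PJ is active without recruitment and, with its anchor, can nearly extinguish a highly sensitive current such as KCNQ1/KCNE1. Scaling each neuron to its own baseline would conceal any similar loss. Evidence across laboratories is mixed, and these neurons may be unaffected, so we will test this directly.

**Groups.** Sister cultures will receive fluorescent marker only, dead PJ with anchor, active PJ with anchor, or PJ alone. Two further groups will receive anchor with the 5-phosphatase-only or 4-phosphatase-only variant, to separate PIP2 from PI4P effects.

**Sampling.** We will choose 10–25 neurons per group by fluorescence. There will be no minimum current, because that would exclude the most inhibited neurons. All baselines will be taken two minutes after break-in.

**Primary analysis.** End-of-pulse and peak tail M-currents will be divided by capacitance. For every voltage, we will calculate:

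Basal inhibition = 1 − (mean test density / mean dead-control density).

We will give confidence intervals, compare dead PJ and PJ alone with marker-only neurons, and estimate the anchor's contribution from PJ with and without it.

**Decision rule.** If baselines match, each neuron's after/before rapamycin ratio will be compared with time-matched dead controls. If baselines are lower, we will report that reduction and state that the ratios apply only to residual current. Should too little remain, we will consider a voltage-sensitive phosphatase, or reduce the level or duration of PJ expression and repeat the baseline comparison.

**Interpretation.** Where material permits, surface and total channel protein will be measured, with an export blocker as positive control, to distinguish silencing from channel loss. Membrane-localised Tubby will not count as proof of an intact baseline, since it can persist despite suppressed current. Any basal lipid depletion will be described as inferred from currents.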